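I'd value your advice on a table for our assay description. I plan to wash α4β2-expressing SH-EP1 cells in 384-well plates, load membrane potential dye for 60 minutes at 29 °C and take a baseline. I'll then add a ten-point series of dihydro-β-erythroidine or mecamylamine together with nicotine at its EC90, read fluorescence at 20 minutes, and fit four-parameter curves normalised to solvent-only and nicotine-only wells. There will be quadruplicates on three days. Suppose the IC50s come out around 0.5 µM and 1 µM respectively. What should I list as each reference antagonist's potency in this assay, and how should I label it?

Let's first see whether anything runs out. Assuming roughly 25 µl per well, 0.5 µM antagonist is about 12 pmol. Even 10,000 cells with a million sites each offer under 0.02 pmol, so depletion is negligible.

Next we compare rates. Nicotine opens channels almost immediately, and co-added antagonists may lag by seconds to minutes, particularly mecamylamine, which needs open channels. That could distort an early peak, but 20 minutes should give both block and dye time to settle.

Then we consider saturation. Dihydro-β-erythroidine competes with nicotine, which at EC90 is roughly three to nine times its EC50, so its IC50 can sit well above its binding constant. Desensitisation and the nonlinear voltage response also shape both curves. These prevent us from quoting affinities, but they are part of the assay whose potencies we want to describe.

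So we list about 0.5 µM for dihydro-β-erythroidine (competitive) and 1 µM for mecamylamine (noncompetitive channel blocker), under "IC50 against EC90 nicotine, α4β2 SH-EP1 membrane potential assay". We add the nicotine concentration, simultaneous addition, 29 °C loading, 20-minute read, Hill slopes and variation across the three days, with no conversion to Ki.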